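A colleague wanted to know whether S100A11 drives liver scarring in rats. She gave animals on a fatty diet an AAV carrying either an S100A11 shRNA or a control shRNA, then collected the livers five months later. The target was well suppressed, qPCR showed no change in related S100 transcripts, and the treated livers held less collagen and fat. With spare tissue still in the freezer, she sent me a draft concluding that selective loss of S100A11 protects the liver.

My review said that "selective" needs protein measurements from those rats. In mouse liver, sustained S100A11 knockdown can partly deplete S100A10 protein while its mRNA stays normal. Her qPCR would miss this, and a few days of siRNA in culture could too. Because losing S100A10 can itself reduce fibrosis, she may be giving S100A11 too much credit. I suggested these steps.

1. Blot both proteins in the frozen treated and control livers, using antibodies that distinguish the paralogs. Run RT-qPCR on the same samples. Seven or eight animals per group is a reasonable start.
2. Normalize each signal to its loading control or reference genes, then divide by the control mean. Low S100A10 protein with normal mRNA suggests post-transcriptional loss. If both are low, suspect shRNA cross-targeting or transcriptional regulation.
3. Examine early livers as well as endpoint livers, since knockdown can fade. Unchanged fat at one month is no reason to stop.
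4. If S100A10 is down, add an S100A10-only knockdown group on the same diet, aiming for matched depletion. Labs disagree on whether this reduces or worsens steatosis, so she must find the direction in her rats. She should not subtract that group's effect, because the contributions need not add.
5. Test attribution by restoring S100A10 to control levels during S100A11 knockdown, and try a second shRNA.
6. If tumors develop, score number and volume separately. S100A10 loss can promote tumors in fatty liver and might conceal protection.

The evidence for this secondary loss is thin and unconfirmed by rescue, and rats may not show it at all. Her blots will tell her. Until S100A10 is shown to be preserved or is restored, the draft should credit "the knockdown treatment" and explain that S100A10 loss could contribute to the lower collagen and shift the fat result either way.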